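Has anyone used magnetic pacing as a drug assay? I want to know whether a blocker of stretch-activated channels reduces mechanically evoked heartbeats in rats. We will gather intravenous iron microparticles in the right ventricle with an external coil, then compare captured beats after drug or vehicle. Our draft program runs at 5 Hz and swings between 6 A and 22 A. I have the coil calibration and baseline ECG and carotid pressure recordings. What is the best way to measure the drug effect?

The usual design keeps some current flowing between pulses so that the amount of iron stays constant, but this can leave even your controls with almost no captured beats. The blocker would then have nothing to reduce, and you might wrongly call it inactive. Fix your 6 A floor before anything else.

The likely explanation is that the stimulus is an impact. With the field off, particles come loose, and the next pulse throws them against the wall. With a floor, they stay packed against it. Raising the peak is no reliable remedy, and a short off-time fails in much the same way. You have to allow some washout to get a response.

I would run both groups as follows.

1. Inject 15 mg of roughly 8 µm iron under a constant field of about 0.2 T and 42 T/m, and maintain it for 30–60 seconds afterward.
2. Begin square pulses at twice the collecting current, with **40 ms on and 160 ms completely off**. Avoid sine waves and ramps.
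3. Record the actual current to make sure that it falls to zero, and choose a low-coercivity core. Switching takes about inductance × current change / driver voltage, and around 20 ms is fast enough.
4. Count carotid pressure beats locked to the pulses, as the ECG will contain artifacts.
5. Compare counts per animal over the same window, starting at the first pulse. Capture generally fades within about twenty seconds even without a drug, probably through washout, so fading alone does not demonstrate blockade.

Support for these exact settings is thin, and tiny baselines and intermediate gaps remain uncharacterized. Establish capture in untreated animals first. If your draft program gives nothing, go straight to brief pulses from zero using the same injection. The appearance of capture would identify the waveform as the cause.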